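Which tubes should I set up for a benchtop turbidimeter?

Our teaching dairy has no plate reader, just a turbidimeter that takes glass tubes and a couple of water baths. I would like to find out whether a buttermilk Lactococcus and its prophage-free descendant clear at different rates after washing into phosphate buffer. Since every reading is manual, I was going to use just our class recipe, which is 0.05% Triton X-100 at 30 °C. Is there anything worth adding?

Add detergent-free tubes at 37 °C and treat them as a key comparison. Divide at least three independent cultures per strain between 30 °C and 37 °C, with and without Triton. Whatever instrument you use, detergent can hide membrane-dependent differences, while cooler plain buffer may barely clear. Mix before each reading, subtract the blank, and compare the percentage of starting turbidity lost within each condition. If the workload is too heavy, preserve both warm treatments. Evidence across strains is thin, so check that any separation repeats on another day.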